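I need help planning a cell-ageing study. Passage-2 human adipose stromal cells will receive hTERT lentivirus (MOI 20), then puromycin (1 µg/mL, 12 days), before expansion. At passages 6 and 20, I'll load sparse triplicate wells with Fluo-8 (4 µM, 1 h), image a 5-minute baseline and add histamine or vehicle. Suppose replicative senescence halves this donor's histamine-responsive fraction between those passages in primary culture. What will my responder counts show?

Fluo-8 brightens when cytosolic calcium rises, here mainly through histamine H1 receptors releasing stored calcium. It tells me whether that pathway works, but nothing directly about age. Spontaneous oscillations could mimic responses, though the baseline and vehicle wells should account for those.

What would I see if there were no senescence in these wells? I'd see similar responder fractions at both passages, and that is what this preparation favours. hTERT maintains telomeres, and twelve days of puromycin removes the untransduced cells that would have aged normally. By passage 20, I'd be imaging cells selected to bypass the process supposed to halve the response. Some telomere-independent, p16-driven arrest may persist, but it would need to be nearly as extensive as senescence in the primary culture to reproduce the halving, and dividing cells will tend to outgrow arrested ones.

I also wonder whether hTERT or clonal selection changes histamine sensitivity itself. It could shift the starting fraction or cause some drift, but both passages share the same transduction and selection, and I see no reason to expect a twofold fall between them.

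So I expect your counts to show roughly similar histamine-responsive fractions at passages 6 and 20, or a much smaller decline than half. That wouldn't show that ageing spares histamine signalling. To measure the ageing effect, passage untransduced cells from the same donor, keep the hTERT line as a senescence-bypassed comparator, and confirm their states with population doublings, EdU incorporation and senescence-associated β-galactosidase. The halving should appear in the untransduced arm.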